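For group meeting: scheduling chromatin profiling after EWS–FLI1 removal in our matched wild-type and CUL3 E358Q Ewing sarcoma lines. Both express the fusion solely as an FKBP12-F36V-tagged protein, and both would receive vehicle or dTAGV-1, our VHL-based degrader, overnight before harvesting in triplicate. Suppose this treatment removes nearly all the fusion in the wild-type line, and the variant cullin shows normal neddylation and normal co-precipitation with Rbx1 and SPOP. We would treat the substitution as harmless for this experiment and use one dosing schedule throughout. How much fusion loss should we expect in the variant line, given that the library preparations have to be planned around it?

What has to happen for the fusion to disappear? dTAGV-1 enters the cell, binds the FKBP12-F36V tag and recruits VHL. VHL works with elongins B and C, CUL2 and Rbx1 to ubiquitinate the fusion, which the proteasome then destroys. None of those steps requires CUL3.

Could the variant interfere indirectly? Cullins share Rbx1 and the machinery that adds and removes NEDD8. A variant that trapped those components might affect CUL2. But normal neddylation and normal Rbx1 association give me little reason to suspect that.

What about SPOP? CUL3 with SPOP contributes to the natural turnover of EWS–FLI1. Normal binding does not prove normal ubiquitin transfer, so the variant line could start with somewhat more fusion. Would that defeat the degrader? I doubt it. Induced degradation uses a separate ligase and usually far outpaces natural turnover. An overnight exposure also leaves time for a modest difference in rate to even out.

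Could some fusion escape? There is no untagged copy in either line. Protein bound to chromatin might be harder to reach, but the nearly complete loss in wild-type cells argues against a sizable protected pool. The lines are matched, so I have no specific reason to expect different drug uptake or efflux either.

I therefore expect nearly complete fusion loss in the E358Q line, comparable to wild type. I am fairly confident, mainly because this degrader works through CUL2. Go ahead with one dosing schedule, and plan the same triplicate vehicle and treated libraries for both lines.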